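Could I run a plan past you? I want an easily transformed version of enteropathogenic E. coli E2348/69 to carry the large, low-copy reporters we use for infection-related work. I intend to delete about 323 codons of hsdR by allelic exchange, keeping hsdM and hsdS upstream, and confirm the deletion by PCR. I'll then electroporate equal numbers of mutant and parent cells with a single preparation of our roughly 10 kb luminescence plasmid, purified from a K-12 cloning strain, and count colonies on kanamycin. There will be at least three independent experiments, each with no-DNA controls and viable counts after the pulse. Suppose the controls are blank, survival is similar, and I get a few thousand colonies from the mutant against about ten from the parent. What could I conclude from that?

Your comparison fits how a type I restriction system works. HsdR is needed for cleavage, while HsdM and HsdS can methylate DNA without it. Plasmid from K-12 should lack the methylation pattern specified by your strain's HsdS, and a 10 kb molecule could easily carry one or more recognition sites. Losing restriction could therefore readily produce a difference of this size.

I would consider whether the mutant simply survives or takes up DNA better, perhaps through variation in cell preparation or a secondary mutation acquired during allelic exchange. That would have to produce a several-hundredfold advantage. Similar viable counts rule out survival as the explanation, the shared plasmid preparation removes DNA quality, and ordinary preparation differences would not repeatedly favour one strain so strongly. An unrelated mutation with that effect is possible but much less likely than the intended deletion. Polarity is also a weak explanation, since the methylation genes lie upstream and remain intact.

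The other concern is the small parental count. Ten colonies carry roughly 30% counting uncertainty, and a few spontaneous resistant colonies would matter at that level. Your blank controls argue against such background, and luminescence will readily confirm the transformants. Even a twofold error in the parental count would leave a very large effect.

You could conclude that deleting hsdR improves electroporation with this K-12-derived plasmid by roughly a few hundredfold, most likely by removing a major restriction barrier. That gives you the more transformable host you wanted, although the gain for other reporters will depend on their size and recognition sites. If you want direct support for the mechanism, plasmid recovered from the mutant should be protectively methylated and transform both strains about equally. Before using the strain for infection work, check that growth and the phenotypes your reporters address still match the parent.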